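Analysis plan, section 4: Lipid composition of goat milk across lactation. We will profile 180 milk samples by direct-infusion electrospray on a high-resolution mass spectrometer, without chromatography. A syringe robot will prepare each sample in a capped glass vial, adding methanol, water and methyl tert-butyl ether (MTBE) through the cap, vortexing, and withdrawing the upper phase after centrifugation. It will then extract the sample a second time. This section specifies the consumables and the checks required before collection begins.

The usual closure would be a PTFE/silicone septum, chosen because it reseals, but its inert face does not survive this procedure. Repeated punctures fracture the PTFE, and vortexing washes MTBE over the silicone behind it. The extracted polysiloxanes can suppress lipid ionization, and with direct infusion they enter the source together with every analyte.

We will therefore close extraction vials with plain PTFE discs that have no elastomer backing, which should lower polysiloxane peaks roughly a hundredfold. The syringe will carry a conical, side-port needle (point style 5), because blunt needles can core the discs and clog. Since PTFE does not reseal, labeled internal standards will be added before extraction, and waiting vials will be held at about 4°C and processed promptly.

The benefit may vary with supplier and puncture count, so we will confirm it locally. Blanks with each closure will undergo every puncture and vortex step, and we will compare the ion series spaced 74.019 Da apart. We will also inspect for debris and leaks, weigh pierced vials across the longest wait, and measure recovery, linearity, precision and carryover.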